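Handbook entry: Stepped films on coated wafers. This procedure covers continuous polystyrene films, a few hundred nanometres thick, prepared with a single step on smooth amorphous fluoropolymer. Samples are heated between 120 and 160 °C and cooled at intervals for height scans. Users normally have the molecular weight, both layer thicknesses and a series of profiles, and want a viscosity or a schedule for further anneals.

These profiles arise as surface tension drives both shear within the melt and sliding along the coating. Sliding often carries most of the flow.

1. Estimate the slip length b. Above roughly 100 kg/mol, use 300–350 nm, because b plateaus at aNe/n. Here monomer size a = 0.3 nm, monomers between entanglements Ne = 517, and adsorbed chains per chain cross-section n = 0.45. Keep this fitted set together. Only short chains give tens of nanometres, such as 30 nm at 10 kg/mol.
2. Calculate F ≈ 1 + 3b/h₀, with h₀ the base thickness plus half the step. Divide no-slip times by F and multiply no-slip viscosities by it, since sliding mimics a runnier melt.
3. Anneal a duplicate on bare silicon alongside. Fitting it with b = 0 gives v, surface tension over viscosity, which the coated sample cannot reliably supply.
4. Fix v and the thicknesses, then fit only b using ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³].
5. Confirm that different thicknesses share one b and that profiles collapse against x/t^(1/4). Persistent failure to collapse may call for a strong-slip model.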